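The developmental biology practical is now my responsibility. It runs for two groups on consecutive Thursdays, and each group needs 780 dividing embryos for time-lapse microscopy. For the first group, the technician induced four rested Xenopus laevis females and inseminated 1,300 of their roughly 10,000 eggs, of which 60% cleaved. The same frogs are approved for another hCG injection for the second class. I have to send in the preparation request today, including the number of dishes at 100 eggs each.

Copying the first request would assume the eggs fertilise equally well, and that is the doubtful part. Frogs re-induced after a week lay about as much as before, so I expect around 10,000 eggs again. For cleavage, I will allow about two-thirds of the earlier figure: 0.65 × 0.60 = 0.39. The class therefore needs 780 / 0.39 = 2,000 eggs, so I will request 20 dishes instead of 13. The evidence for poorer fertilisation is weaker than that for unchanged yield, so we will check the first divisions and top up as needed.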